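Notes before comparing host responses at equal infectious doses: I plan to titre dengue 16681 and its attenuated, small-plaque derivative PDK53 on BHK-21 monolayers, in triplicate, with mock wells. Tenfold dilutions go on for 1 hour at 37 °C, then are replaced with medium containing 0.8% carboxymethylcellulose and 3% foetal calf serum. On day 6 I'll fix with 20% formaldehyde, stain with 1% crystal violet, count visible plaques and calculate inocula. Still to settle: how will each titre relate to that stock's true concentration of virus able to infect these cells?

Let's start with what a plaque requires. A virion has to infect a cell, and its progeny have to spread and destroy enough neighbours to leave a visible hole by day 6. We want to count the first event, but we only see infections that complete the whole chain.

Some virus won't attach within the hour and is removed with the inoculum. That could lower both titres appreciably, but these closely related viruses get the same volume, time and cells, so we can expect much of this loss to cancel.

Failure to make a visible plaque is different, because the strains differ in exactly that property. Plaque sizes vary widely within a stock. Most 16681 foci should clear our visibility threshold, whereas the PDK53 distribution sits lower, with some foci stalling as a few infected cells or leaving too little damage to show with crystal violet. BHK-21 cells have weak interferon defences and six days allows several rounds of spread, which helps, but neither ensures that a restricted focus becomes a hole. Small plaques could all be countable if they were uniformly well above the threshold, but that is an optimistic assumption here. Missing just half would double the PDK53 dose, enough to affect early host responses, and triplicates would share the bias.

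So we should expect both titres to be underestimates, with 16681 closer to the truth and PDK53 disproportionately low. At equal PFU we would probably deliver more infectious PDK53, and could mistake a dose effect for a stronger response to the attenuated strain. The factor needs measuring. We can immunostain parallel wells for E or NS1 at about two to three days, count foci microscopically, including single cells, and compare focus-to-plaque ratios. We should then set doses from those counts and confirm similar antigen-positive fractions at roughly 24 hours, before much secondary spread.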